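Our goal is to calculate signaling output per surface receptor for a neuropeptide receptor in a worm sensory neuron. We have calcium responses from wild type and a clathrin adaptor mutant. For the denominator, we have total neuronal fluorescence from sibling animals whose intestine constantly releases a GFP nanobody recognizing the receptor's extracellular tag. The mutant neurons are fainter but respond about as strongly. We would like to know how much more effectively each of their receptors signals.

This fluorescence arises when nanobody binds at the surface, travels inward with the receptor, and keeps glowing for a time. With surface signal S and internalization rate constant k, label enters at rate kS. If it persists for an effective lifetime T, the internal pool is kTS and the total is F = S(1 + kT).

For response R, it follows that

R/S = (R/F)(1 + kT).

The adaptor mutation probably lowers k, so comparing R/F could invent a gain in efficiency from the mere loss of glowing endosomes.

Instead, estimate the internal fraction f in each genotype as punctate divided by total green, after background subtraction. Then S = F(1 − f), and the quantity to compare is R/[F(1 − f)].

Everything rests on those puncta being internal. Check their overlap with RAB-7 versus AP-2, and look for poor recovery after bleaching directly tagged receptor. Confirm equal nanobody secretion, and check expression and distribution with an endogenous red tag. The split is approximate, so if the pools cannot be separated, obtain the denominator from a surface-selective pHluorin tag.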